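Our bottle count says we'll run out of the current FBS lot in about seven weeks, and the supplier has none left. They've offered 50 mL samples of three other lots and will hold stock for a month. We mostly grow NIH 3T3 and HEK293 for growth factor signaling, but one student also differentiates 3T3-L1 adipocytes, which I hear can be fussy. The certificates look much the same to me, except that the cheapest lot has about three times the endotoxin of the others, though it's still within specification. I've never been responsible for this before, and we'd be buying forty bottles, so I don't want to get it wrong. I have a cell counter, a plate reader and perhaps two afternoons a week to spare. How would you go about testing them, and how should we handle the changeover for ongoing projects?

I'd test all three against your current lot and let adipocyte differentiation decide. Higher endotoxin can inhibit it, so buy the cheapest only if it performs equally well.

1. This week, have the student start 3T3-L1 cells in each lot, keeping any usual calf serum for expansion. Differentiate in triplicate and read extracted Oil Red O near 500 nm after eight to ten days.
2. Carry NIH 3T3 and HEK293 for three passages in six-well plates to conserve serum, comparing doubling time and morphology.
3. In week three, starve and stimulate as usual, comparing basal and induced phospho-AKT or phospho-ERK.

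Order the closest match before the hold expires, requesting other samples promptly if none looks promising.

Reserve old serum now for nearly finished projects, and freeze cell stocks. Switch everyone else between experiments, allowing two or three passages and repeating one key control.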